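It is hard to break just one thing in a molecule, because its functions overlap. Take away the aromatic residues in TDP43's disordered segments, and you lose both its droplets and much of its RNA splicing. Droplets look essential, until you learn that you also removed two tryptophans that aid splicing independently.

Or delete the residue beside a phosphorylated site that recruits the protein 14-3-3. Binding in cells collapses, although affinity falls only moderately, because you've also made the phosphate harder to attach. Both times, an unplanned loss swells the planned one.

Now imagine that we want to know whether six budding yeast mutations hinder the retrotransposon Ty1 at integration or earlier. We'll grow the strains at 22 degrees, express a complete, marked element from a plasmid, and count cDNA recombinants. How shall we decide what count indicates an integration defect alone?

If we frameshift integrase for comparison, insertion is the planned loss, and everything else the protein does is the unplanned one. Ty1 needs integrase to produce cDNA, so even severe early defects could clear that bar.

Even Tf1, which makes cDNA without integrase, recombines better with a dead enzyme than with none: about 67% of wild type versus 45%. Matching the frameshift there means falling a third short. So compare hosts that have integrase with a control that has it too. For Ty1, make several active-site substitutions, verify that protein and cDNA persist while integration stops, and set your threshold just under their measured mean.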